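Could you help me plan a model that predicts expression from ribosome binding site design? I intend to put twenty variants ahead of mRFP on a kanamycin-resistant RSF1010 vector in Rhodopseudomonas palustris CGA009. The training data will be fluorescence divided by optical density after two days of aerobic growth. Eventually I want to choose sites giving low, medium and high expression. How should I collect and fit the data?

Change the vector's marker before collecting anything. Under kanamycin, RSF1010-mRFP averages less than one copy per chromosome in aerobic CGA009, even as cultures grow. Your model would attribute to translation a signal that also reflects missing plasmid. The good behavior of pBBR1-mRFP with kanamycin does not carry over to this origin.

1. Build the variants with a gentamicin marker and select with 300 µg/mL gentamicin sulfate. For RSF1010-mRFP, this gives several to tens of copies and severalfold more fluorescence. Don't substitute a drug because it halts wild type faster, since speed does not guarantee maintenance.

2. Grow three independent transformants per variant for the full two days in your assay format. Your variants are new constructs, so each needs checking. Include untreated wild type and gentamicin-marked pBBR1-mRFP.

3. Read fluorescence and density, then extract total DNA from the same cultures. Quantify the marker and chromosomal dxs by qPCR with standard curves, and divide the first by the second.

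4. Accept variants whose clones all show several copies and consistent signal. A ratio under one identifies poor maintenance, but leaves the reason open. Keep such variants out of the fit. If you need them, try integration into the native plasmid pRPA, with reference variants placed there too.

5. Count nonfluorescent cells by flow cytometry, setting the gate with wild type. Expect about half of RSF1010-mRFP cells to be dark even with gentamicin and a high average copy number. If that is too many, gentamicin-marked pBBR1-mRFP leaves about a fifth dark.

6. Subtract wild-type background and fit the accepted culture averages, holding some variants back to test predictions. Record copy number and dark fraction beside each value, and recheck any revived stocks.

Choose your low, medium and high sites from that fit, then confirm maintenance and expression in the final construct.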